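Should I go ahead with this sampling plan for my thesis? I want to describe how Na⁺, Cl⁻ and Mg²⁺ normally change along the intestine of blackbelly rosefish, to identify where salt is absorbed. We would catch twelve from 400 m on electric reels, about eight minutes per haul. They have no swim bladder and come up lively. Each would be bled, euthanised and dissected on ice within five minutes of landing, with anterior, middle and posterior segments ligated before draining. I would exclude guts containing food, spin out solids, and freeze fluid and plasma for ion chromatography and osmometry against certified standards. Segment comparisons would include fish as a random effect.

You want these fish to stand for undisturbed fish at 400 m, so consider what happens to them on the way up. Without a swim bladder, there is no expanding gas to evert the stomach or squeeze the gut. Quick dissection on ice and ligation limit changes after death, and excluding fed fish removes most dietary salt. But all those sampling safeguards begin after eight minutes in which a hooked, struggling animal has been towed through seawater at nearly a metre per second, possibly with its mouth held open. It may swallow water or have it forced in, and arriving lively does not rule that out.

Your measurements would be very sensitive to this. A marine fish normally drinks slowly and removes much of the salt in the oesophagus, so fluid reaches the intestine well below seawater's roughly 470 mM sodium and 550 mM chloride. Magnesium then rises as water is absorbed. An unfed intestine holds little fluid, so even a small gulp passing the pylorus could raise anterior sodium and chloride and push existing contents backwards. You would see salt falling steeply along the gut and might credit the anterior intestine with absorption that never happened.

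The stomach might retain such a gulp, so this is a risk rather than a certainty, but your design could not readily settle it. Fluid much more concentrated than plasma would be suspicious, yet modest contamination could pass as normal variation. Certified standards only ensure that you measure the collected fluid accurately, and a random effect for fish cannot remove a gradient that capture produces in all twelve.

I would change the timing before going ahead. Since the fish come up in good condition, hold them unfed for several days in dark, running seawater at their capture temperature and salinity, so that swallowed water can clear and ordinary drinking resume. Then euthanise them with minimal chasing and sample as planned, describing the profiles as those of recovered, fasted fish at surface pressure.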